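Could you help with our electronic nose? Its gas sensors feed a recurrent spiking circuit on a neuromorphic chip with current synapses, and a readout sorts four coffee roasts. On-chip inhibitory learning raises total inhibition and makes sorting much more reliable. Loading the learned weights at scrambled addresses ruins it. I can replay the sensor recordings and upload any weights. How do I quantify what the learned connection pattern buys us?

Your most useful upload will be a random configuration that has never learned but has your final inhibition level. It may recover almost all the benefit. On a chip, as in software, scrambling can send weak inhibition to heavily driven neurons, so the failure may reflect destabilized firing.

Begin by measuring average inhibitory and excitatory charge per spike, before and after learning. Work out how many times larger the inhibitory-to-excitatory ratio became. Run your original weight initializer, boost its inhibitory values by that factor, and check that none clip. Avoid recycling learned values.

Replay the coffee recordings with learning disabled. Compare spike rates, interval variation, pair correlations and top principal component variance against the trained chip, and trim inhibition until they agree. Record these for a within-type scramble too.

Then give all four configurations new readouts and score reserved recordings over several seeds. Report (trained − boosted)/(trained − initial), with error bars, as the share that balance cannot explain. I can't promise it will be small on your hardware, and you should try closer roasts if scores saturate.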